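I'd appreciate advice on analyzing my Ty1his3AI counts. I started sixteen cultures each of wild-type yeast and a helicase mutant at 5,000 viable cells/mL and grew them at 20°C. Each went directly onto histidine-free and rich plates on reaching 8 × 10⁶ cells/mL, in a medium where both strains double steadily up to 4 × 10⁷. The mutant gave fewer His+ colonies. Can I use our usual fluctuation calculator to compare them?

Go ahead with your usual calculator. These comparisons become misleading when cultures enter stationary phase, complete different numbers of doublings, or regrow before plating, because His+ frequency can fall along the way. Yours were plated directly, well within exponential growth, after about 10.6 doublings in both strains, so there is no reason to repeat or adjust them on those grounds.

Enter each culture's His+ count with the viable counts and fraction plated. Compare the apparent rates and their confidence intervals, and state the harvest phase and doublings in your methods.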